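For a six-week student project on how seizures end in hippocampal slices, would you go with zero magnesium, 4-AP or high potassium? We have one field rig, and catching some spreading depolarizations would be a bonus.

I'd use zero magnesium, in horizontal slices with the entorhinal cortex attached. It gives seizure-like events lasting tens of seconds with clear endings, plus a reasonable chance of spreading depolarizations, depending on species and chamber. Its main drawback is that events can give way to continuous short discharges after an hour or two, so collect your data early.

1. Cut 400 µm ventral slices from young mice, around three to six weeks old, and let them recover for at least an hour in normal ACSF. Rats are fine for seizures, but their submerged slices rarely give spontaneous spreading depolarizations in zero magnesium, even when young.

2. Record at 32 to 34 °C, using an interface chamber at about 2 mL/min if you have one. Submerged slices need about 5 to 6 mL/min, ideally flowing above and below. With flow only on top, expect fewer mouse slices to give either event, probably because they get less oxygen.

3. Confirm a healthy evoked response, then switch to magnesium-free ACSF with 5 mM potassium and 1.6 to 2 mM calcium. Allow 20 to 60 minutes for events to appear.

4. Put one electrode in deep medial entorhinal cortex, where seizures usually start. If you have a second channel, put another in CA3, since hippocampal spreading depolarizations usually start there in this solution and may never reach CA1.

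5. Record DC-coupled with freshly chlorided wires, because a high-pass filter hides the slow shift of a spreading depolarization. Look for a negative deflection of a few millivolts or more, followed by minutes of suppressed activity.

6. Measure event duration, the slowing of discharges before the end, and the silent period afterwards. Define the end in advance, and analyze events ending in spreading depolarization separately.

Choose 4-AP at 50 to 100 µM instead if you need a long, steady baseline for a drug test, or want the magnesium block of NMDA receptors intact. High potassium, around 8.5 mM, is useful if you must use isolated hippocampus, but it often gives only interictal bursts and complicates questions about potassium's role in termination.

Spend week one getting reliable events, and switch to 4-AP if fewer than half the slices produce them. That leaves four weeks to record from six to eight animals, at three or four slices a day, and one for analysis.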